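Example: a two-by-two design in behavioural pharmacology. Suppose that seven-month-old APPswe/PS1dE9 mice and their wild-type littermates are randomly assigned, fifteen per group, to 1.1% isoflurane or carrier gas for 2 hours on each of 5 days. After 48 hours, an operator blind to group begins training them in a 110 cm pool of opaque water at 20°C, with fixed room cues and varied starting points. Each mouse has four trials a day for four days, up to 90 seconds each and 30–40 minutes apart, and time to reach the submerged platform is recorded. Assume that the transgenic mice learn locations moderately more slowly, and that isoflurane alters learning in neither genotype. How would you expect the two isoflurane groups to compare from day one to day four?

We are recording time to the platform, which depends on both the route and the swimming speed, so let's check whether speed could distort the comparison. Isoflurane is poorly soluble in blood and is cleared mainly by exhalation, with mice recovering within minutes. After 48 hours, we should have no meaningful sedation, and both groups we are comparing had the same exposure anyway.

Could the transgene slow them down? To make latency, say, 40% longer through speed alone, it would have to cut swimming speed by nearly 30%. Seven-month-old APPswe/PS1dE9 mice generally swim competently, so a deficit that large is unlikely. We would also expect it to show from the first trials, and tracked path length would distinguish it from poorer navigation.

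Next we can consider the water, since 20°C is cool for a mouse and repeated swims can chill one genotype more than another. That matters most when trials follow in quick succession. Here each swim lasts at most 90 seconds and is followed by 30 to 40 minutes of recovery, so we expect little cumulative cooling. With fixed cues and varied starts, improvement should mainly reflect learning the location.

We therefore expect the two isoflurane groups to begin day one with similarly long latencies, since neither knows where the platform is, although a small gap may emerge within that day's four trials. Both should improve, with the wild types improving faster and the transgenics taking moderately longer by days three and four. Each curve should resemble that of its own carrier-gas group, so the gap reflects the genotype's slower learning, with no contribution from isoflurane.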